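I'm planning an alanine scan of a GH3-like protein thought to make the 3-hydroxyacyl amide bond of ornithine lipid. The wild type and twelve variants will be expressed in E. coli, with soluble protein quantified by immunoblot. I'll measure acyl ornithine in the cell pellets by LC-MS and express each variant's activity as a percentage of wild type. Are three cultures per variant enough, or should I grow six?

Best answer: Unequal expression is what usually troubles mutant comparisons, but your immunoblots let you allow for it.

Before counting cultures, notice that your measure of activity depends on a substrate supply that you don't set. If the surroundings starve a reaction, good and bad catalysts can give the same reading, and replication won't separate them.

For you, the uncontrolled supply is free fatty acid in E. coli. Its scarcity is the likely, though unproven, reason that a working GH3-like enzyme can produce nothing detectable in living cells. Your wild type could read zero, leaving no denominator and making harmless substitutions indistinguishable from ruinous ones.

So establish the wild-type signal in crude lysate first, against an empty vector. Per 200 µL, use 100 µL extract at about 1.5 mg/mL protein, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, ornithine and Triton-dispersed free fatty acid. Try palmitate and the 3-hydroxy acid in parallel, since the latter can perform far worse even though it appears in the mature lipid. These conditions derive from one enzyme, so sample over 30–60 minutes at 30°C and shorten the incubation if product isn't rising linearly. Then take the acid that gives a clear signal, begin with three independent lysates per variant, and let their scatter tell you whether you need six.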